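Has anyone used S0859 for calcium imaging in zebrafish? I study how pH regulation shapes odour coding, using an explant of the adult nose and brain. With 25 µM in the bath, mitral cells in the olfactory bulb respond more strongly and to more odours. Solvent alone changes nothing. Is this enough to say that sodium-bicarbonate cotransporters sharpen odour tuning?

No, because weaker GABA-A inhibition could also broaden tuning. S0859 can abolish GABA-A responses within minutes at 50 µM while glutamatergic transmission carries on. That rests on limited work in culture, so potency at 25 µM in fish tissue needs checking.

Patch mitral cells with defined chloride and strong pH buffering, add tetrodotoxin, and puff 30 µM isoguvacine before, during and after your usual treatment. Collect currents at several potentials and fit I = g(V − E_GABA). Receptor inhibition reduces g, while altered anion gradients mainly shift E_GABA. If 1 − g_drug/g_baseline exceeds solvent rundown, repeat your odour panel with gabazine adjusted to give the same block. Similar broadening means the receptor action could explain your images.

Whatever you find, test the transporter separately by genetic deletion or knockdown, and measure pH recovery. You can claim a role in tuning if that also broadens responses while GABA-A conductance stays intact. Meanwhile, describe an effect of S0859 and state that you have not separated its two possible causes.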